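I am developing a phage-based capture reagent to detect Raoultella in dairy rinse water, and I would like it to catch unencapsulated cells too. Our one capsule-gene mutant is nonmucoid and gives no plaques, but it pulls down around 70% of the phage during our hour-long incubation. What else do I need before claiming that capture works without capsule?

Most people would repeat the pull-down, but replicates cannot reveal what holds the phage. Nonmucoid Klebsiella mutants, ΔwcaJ included, can carry leftover large polysaccharide and bind well, although others that look identical barely bind. Evidence is mixed even there, so test it in Raoultella.

Obtain a mutant in another capsule gene. Using equal cell numbers, compare both with the parent on an alcian blue polysaccharide gel and in pull-downs lasting ten and sixty minutes. Make your claim only if cells without detectable large polymer still capture phage.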